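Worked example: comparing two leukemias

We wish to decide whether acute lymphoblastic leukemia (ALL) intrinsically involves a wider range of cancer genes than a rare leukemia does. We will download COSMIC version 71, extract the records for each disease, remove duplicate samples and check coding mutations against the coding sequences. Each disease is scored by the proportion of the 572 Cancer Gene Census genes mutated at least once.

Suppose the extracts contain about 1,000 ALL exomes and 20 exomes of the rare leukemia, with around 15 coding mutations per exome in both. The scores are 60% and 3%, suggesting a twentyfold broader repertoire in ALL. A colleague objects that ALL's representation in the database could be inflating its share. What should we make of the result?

Let's imagine that we announced a twentyfold broader repertoire and turned out to be wrong, even though every duplicate was removed and every mutation checked. Those checks establish that the records are valid. They cannot see the scoring step, where a gene counts after a single hit, so that the score can only rise as we add patients. We have fifty times as many patients with ALL.

How much could that do? ALL contributes about 15,000 mutations and the rare leukemia about 300. If we scatter these at random over roughly 20,000 genes, we get 0.75 and 0.015 hits per gene. The fraction hit at least once is one minus the exponential of minus that rate, or roughly 53% and 1.5%. So two identical diseases, with no drivers at all, would give a gap at least as large as ours. Census genes tend to be long, and some will be real drivers, which can readily lift those figures to 60% and 3%.

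We can also work backwards from ALL. A score of 60% implies roughly 0.9 hits per Census gene if hits are evenly spread. Cutting the sample fiftyfold gives about 2%, or ten genes, with recurrent drivers adding some more. The rare leukemia has about 17, which is much the same range. The calculation also exposes a second problem, which is that many of our hits will be passengers that merely landed in a cancer gene.

Our colleague is right: sampling can account for essentially the whole gap, and the result gives no evidence that ALL has a broader repertoire. We should repeatedly draw 20 ALL exomes, score each draw and see where 3% falls in that distribution. We would expect ALL to drop to a few percent. Comparing true driver repertoires would require allowing for gene length and background mutation, and many more exomes from the rare disease.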